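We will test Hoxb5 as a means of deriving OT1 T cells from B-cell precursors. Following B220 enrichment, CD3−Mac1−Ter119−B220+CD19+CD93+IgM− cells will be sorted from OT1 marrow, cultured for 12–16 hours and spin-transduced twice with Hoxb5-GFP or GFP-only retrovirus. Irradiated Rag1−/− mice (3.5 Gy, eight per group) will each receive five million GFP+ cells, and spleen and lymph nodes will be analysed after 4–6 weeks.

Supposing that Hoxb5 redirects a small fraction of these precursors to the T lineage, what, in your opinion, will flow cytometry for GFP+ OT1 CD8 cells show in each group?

Let's trace what could become a GFP+ OT1 cell. OT1 marrow contains mature T cells, and a few could expand considerably in an empty Rag1−/− host. To fool us, though, they must get through B220 enrichment and a CD3−CD19+CD93+ sort, then take up a retrovirus that needs dividing cells. Resting T cells given no TCR stimulation transduce poorly. Stray progenitors are more transducible, but face the same sort. Either contaminant would have to engraft mainly in the Hoxb5 group to mimic conversion, and the GFP-only mice show us that background. We expect it to be negligible.

Next, can a few converted cells mature in time? The Rag1−/− thymus can support donor precursors, and these already carry a rearranged TCR. Assuming the usual H-2b background, they should be positively selected as CD8 cells and then expand in the periphery. Four weeks may be early, but six should suffice.

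So we expect a distinct GFP+CD3+CD8+ population bearing Vα2 and Vβ5 in the spleen and lymph nodes of Hoxb5 recipients, varying between mice and clearer at six weeks. GFP-only recipients should have essentially none, with surviving GFP+ cells remaining B lineage. Finding immunoglobulin heavy-chain rearrangements in the sorted T cells would confirm their origin.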